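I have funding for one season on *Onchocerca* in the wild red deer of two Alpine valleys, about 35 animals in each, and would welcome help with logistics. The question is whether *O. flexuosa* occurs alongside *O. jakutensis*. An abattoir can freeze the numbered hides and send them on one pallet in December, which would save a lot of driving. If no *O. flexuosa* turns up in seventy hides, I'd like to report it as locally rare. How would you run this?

Spend the money on the driving. Your pallet would bring you *O. jakutensis*, whose nodules cling to the hide, while *O. flexuosa* nodules stay on the skinned deer, mainly in the fascia covering the back muscles. The evidence is what people have seen on infected red deer, not a numerical comparison of surfaces. Even so, seventy negative hides could not separate real scarcity from looking in the wrong place.

At the abattoir, check each hide's inner face at the lower back and thighs. Work down the matching carcass from shoulder blades to sacrum, then over both thighs, even when the hide is already positive. Pot nodules by deer and surface.

Back in the lab, use 10% v/v subtilisin solution at pH 8.0 and 58 °C, adding 2 drops of Mollescal-C per 10 ml. Give small nodules 2 hours to start with. Transfer the worms to 70% ethanol, examine them microscopically and confirm with nd5 sequences.

Cancel the pallet, get the abattoir's skinning timetable, and examine hide and carcass together for all seventy deer.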